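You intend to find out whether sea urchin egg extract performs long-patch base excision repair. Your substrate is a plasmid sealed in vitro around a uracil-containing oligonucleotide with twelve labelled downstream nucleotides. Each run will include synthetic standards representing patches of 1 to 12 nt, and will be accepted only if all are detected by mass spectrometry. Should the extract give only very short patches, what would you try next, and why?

An instrument blind to long patches is the obvious suspect, but the standards exclude it in any accepted run.

The search for a missing activity here relies on one artificially assembled substrate. Assembly determines a molecule's mechanical state along with its sequence, and an activity that favours another state can be present yet go unseen.

A circle sealed in vitro is relaxed. Short patches could therefore lead us to deny sea urchins a pathway that they possess. This remains a hypothesis for these eggs, because the strength of the effect varies between extracts.

I would change the topology next. In Xenopus egg extract, relaxed plasmids largely mask patches over 2 nt, while gyrase treatment brings them to around two-thirds of products, probably by altering the complex that forms before incision. I would expose half of the cleaned plasmid to gyrase and ATP for about three hours at 37°C and mock-treat the rest. Having repurified both and confirmed supercoiling on a chloroquine gel, I would compare them in the same extract. Longer patches on the supercoiled form would support the hypothesis. If both stayed short, I would lower the downstream GC content and test a second extract concentration.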